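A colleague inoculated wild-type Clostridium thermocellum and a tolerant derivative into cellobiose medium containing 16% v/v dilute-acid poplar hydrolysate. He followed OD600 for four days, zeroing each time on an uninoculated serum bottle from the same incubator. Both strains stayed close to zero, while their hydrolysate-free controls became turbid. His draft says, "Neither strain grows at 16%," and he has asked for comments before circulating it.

Zeroing on a co-incubated bottle is standard, but it corrects only for starting color and changes that happen without cells. Both wild-type and tolerant C. thermocellum can lighten this hydrolysate, even enough to read negative. His traces show turbidity gained minus color lost, so they could conceal modest growth.

He should repeat the 16% bottles and give each sample its own blank. At inoculation and every later sampling, he should read the mixed culture against water, spin it down, and promptly read the clear supernatant at the same dilution and path length. The first reading minus the second is cell OD, and an increase beyond replicate noise indicates growth. The strains cannot share a supernatant blank, because they may fade the medium differently. Treating the uninoculated bottle likewise will expose precipitates.

The evidence for fading is qualitative and does not prove that his cultures grew. He should check any corrected trace that remains flat against washed-pellet protein.

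For now, the draft should say, "OD600 showed no net increase over four days; growth is unresolved because the cells may lighten the medium."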